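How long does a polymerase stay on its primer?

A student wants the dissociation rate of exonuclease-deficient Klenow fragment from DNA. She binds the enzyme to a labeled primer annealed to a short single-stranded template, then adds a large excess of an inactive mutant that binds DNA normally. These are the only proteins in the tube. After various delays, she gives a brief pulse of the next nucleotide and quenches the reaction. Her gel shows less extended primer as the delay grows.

This decay can be read in the ordinary way, as dissociation.

An inactive polymerase needs more careful interpretation at a replication fork. There it may bind and stabilize the helicase without dislodging the working enzyme, so synthesis can last longer when it was expected to end sooner. Active and inactive challengers must then be compared at equal concentrations. The student's tube, however, holds only polymerase and DNA. With no helicase or other partner to stabilize, the mutant serves as a trap that occupies vacated primers.

She should proceed as follows.

1. Mix the two enzymes before adding DNA, and confirm that extension is negligible.
2. Measure the extended fraction F at each delay t.
3. Fit F(t) = A·exp(−k_off·t) + B, where A is the amplitude and B is the background.
4. Double the trap concentration and check that k_off is unchanged.

The mean bound lifetime is 1/k_off. It describes the enzyme alone on this substrate, which is what she set out to measure.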